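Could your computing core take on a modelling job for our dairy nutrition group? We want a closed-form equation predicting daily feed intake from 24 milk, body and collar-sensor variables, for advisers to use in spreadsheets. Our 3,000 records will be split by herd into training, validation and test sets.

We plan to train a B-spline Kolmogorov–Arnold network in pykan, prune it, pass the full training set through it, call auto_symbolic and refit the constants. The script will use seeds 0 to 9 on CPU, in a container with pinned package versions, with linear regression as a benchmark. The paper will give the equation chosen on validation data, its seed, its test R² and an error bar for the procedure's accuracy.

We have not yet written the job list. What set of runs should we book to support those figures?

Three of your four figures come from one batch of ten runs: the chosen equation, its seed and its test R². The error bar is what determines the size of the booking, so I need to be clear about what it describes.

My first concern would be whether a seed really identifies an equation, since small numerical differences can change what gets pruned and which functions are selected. A seed fixes the random draws and a container fixes the software, but neither guarantees identical rounding in every numerical solve. Because auto_symbolic chooses among functions that may fit almost equally well, practically identical networks could yield quite different equations. Running each seed once would hide that among the differences between seeds.

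I would book seeds 0 to 9 six times each on your designated split, in fresh processes, with every run going through conversion and refitting. Save each equation immediately, because a rerun may not recover it. On the validation herds, compare its predictions with those of its own network, which separates a failed conversion from a poor model.

Choose among those sixty saved equations before opening the test set, then publish the winner's coefficients, seed and test R² beside the linear benchmark. For the error bar, give the median, range and failure count, keeping variation within seeds separate from variation between them. State that it describes a single fit and conversion on these particular herds.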